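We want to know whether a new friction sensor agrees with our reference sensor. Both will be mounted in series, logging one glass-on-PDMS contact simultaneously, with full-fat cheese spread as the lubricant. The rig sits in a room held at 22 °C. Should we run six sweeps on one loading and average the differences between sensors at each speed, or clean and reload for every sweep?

Thermal drift in the sensors is the obvious concern, but your controlled room takes care of that.

Your first option does reuse material that the test can change, and in that case successive readings describe different states. With cheese spread, sliding probably merges fat droplets into a film that lowers later friction. Anyone characterising the intact product should therefore use first sweeps of fresh aliquots.

You, however, are comparing two readings of the same force at the same instant. If a film forms and friction falls, it falls for both sensors. It cannot create a disagreement between them or cancel one.

Load once and run your six sweeps. Subtract the reference reading from the new sensor's reading at each point, and average those differences by speed. Reloading would only cost you time.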